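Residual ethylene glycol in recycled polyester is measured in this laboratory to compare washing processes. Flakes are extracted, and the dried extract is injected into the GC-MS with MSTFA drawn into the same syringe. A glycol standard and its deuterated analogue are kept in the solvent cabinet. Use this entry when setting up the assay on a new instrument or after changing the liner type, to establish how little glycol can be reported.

Each peak represents only the glycol that reacts during injection and reaches the column. MSTFA boils near 130 °C, so an ordinary 200–250 °C inlet probably removes it prematurely.

1. Begin at 100 °C with 60 seconds splitless, to retain reagent. This starting point comes from chloropropanols and does not suit every laboratory, so always verify it.

2. Heat equal volumes of standard and MSTFA at 70 °C for 60 minutes to define full response. Keep the septum whole, because the derivative is volatile.

3. Inject about four replicates at temperatures bracketing 100 °C, since excessive cooling also costs signal.

4. Divide raw areas by the reference area at matched amounts, and select for yield and precision. Isotope ratios mask the losses.

5. Where possible, try 60 to 250 °C at 2 °C/s with 120 seconds splitless, because constant temperatures may yield under half.

6. Add deuterated glycol before extraction and calibrate by identical injection, to compensate for partial conversion.

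7. Confirm sensitivity with reporting-limit spikes, and follow high standards with blanks, because cool liners can retain residues.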